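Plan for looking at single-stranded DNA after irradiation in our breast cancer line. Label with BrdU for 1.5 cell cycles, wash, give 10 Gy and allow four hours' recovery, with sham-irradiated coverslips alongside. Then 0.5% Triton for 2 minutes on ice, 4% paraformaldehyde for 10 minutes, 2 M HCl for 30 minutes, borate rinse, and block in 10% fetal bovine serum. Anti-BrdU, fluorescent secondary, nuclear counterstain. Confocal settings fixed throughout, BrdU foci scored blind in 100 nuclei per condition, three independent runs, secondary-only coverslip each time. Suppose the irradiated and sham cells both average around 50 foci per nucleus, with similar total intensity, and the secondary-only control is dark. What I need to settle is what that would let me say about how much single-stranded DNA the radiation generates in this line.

The obvious reading is that 10 Gy produces little extra single-stranded DNA at four hours. Counts and intensity match, scoring is blind, and the dark secondary-only coverslip rules out background from the secondary antibody.

However, 50 foci in a sham nucleus is a lot. Unirradiated cells should have little exposed single-stranded DNA, so why is the antibody binding so well? Anti-BrdU cannot reach its epitope in an intact duplex, and the assay depends on keeping the DNA native so that only regions already single-stranded in the cell stain. Thirty minutes in 2 M HCl is the standard treatment for denaturing DNA to reveal incorporated BrdU. After 1.5 cycles of labelling, that exposes BrdU throughout the genome of nearly every cycling cell.

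Could a radiation effect still show on top of this? Resected tracts make up a tiny fraction of the genome, and their BrdU would have stained after acid anyway. Both groups were labelled before irradiation, so they should look alike whether resection is extensive or absent. The foci most likely reflect the texture of labelled chromatin.

The repeat should omit the HCl and borate steps, keeping the pre-extraction, fixation and blind scoring. One acid-treated coverslip per condition can confirm equal labelling, and a no-BrdU coverslip will check the primary antibody. Camptothecin would provide a positive control, and RPA foci an independent readout. Imaging settings will need resetting for the weaker native signal. If resection is occurring, I would expect mostly dim sham nuclei and distinct foci in a subset of irradiated cells, chiefly those in S and G2.

As written, the experiment shows only that both groups incorporated similar amounts of BrdU. It says nothing about how much single-stranded DNA the radiation generates, and that requires staining without denaturation.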